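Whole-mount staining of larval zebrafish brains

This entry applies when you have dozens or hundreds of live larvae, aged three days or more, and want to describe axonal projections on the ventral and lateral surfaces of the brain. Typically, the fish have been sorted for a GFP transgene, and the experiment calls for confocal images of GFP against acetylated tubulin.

1. Fix anesthetized larvae overnight at 4°C in 2% trichloroacetic acid (TCA) in PBST (phosphate-buffered saline with 1% Triton X-100). This choice lets you shed the obstructing eyes, jaws and gills in bulk. Dissection after paraformaldehyde costs about five minutes per fish.
2. Wash out the acid with PBST, then rock in 1 mg/mL collagenase in phosphate-buffered saline for 10–20 minutes to loosen connective tissue.
3. Wash repeatedly once bodies start crumbling, or at 20 minutes, because overdigestion can fragment brains.
4. Swirl gently in a dish of PBST. This frees the brains for collection.
5. Block for one hour in PBST with 5% normal goat serum and 2% bovine serum albumin to reduce background.
6. Apply primaries (1:1,000), wash, and apply secondaries (1:500), each overnight at 4°C. Include anti-GFP, because native fluorescence is unreliable after TCA.
7. Mount in an electrical tape well so the coverslip can roll the brain.

Recovery and the upper age limit are unmeasured, so pilot a small batch and check tract continuity. Keep paraformaldehyde for TCA-sensitive antigens and bright-field anatomy.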